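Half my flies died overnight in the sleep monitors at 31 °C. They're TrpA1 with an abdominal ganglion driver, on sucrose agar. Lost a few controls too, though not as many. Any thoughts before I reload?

My bet is that prolonged activation is harming the TrpA1 flies, with drying or heat stress on top, since some controls died too. Abdominal ganglion neurons influence the gut, excretion and spiracles, so driving them all night could well be lethal.

Look at the old tubes first. Shrunken or cracked agar points to drying, while flies stuck in droplets point to condensation. Deaths clustered by monitor suggest a hot spot. If the food looks fine and deaths follow genotype, suspect activation. Watch ten flies at 31 °C for an hour for paralysis, abdominal curling, bloating or excessive excretion.

Reload with fresh 5% sucrose in 2% agar, well sealed at the food end, and aim for 60 to 70% humidity with a logger beside the monitors. Use flies three to five days old, given at least a day to recover from CO2, and intermix both parental controls. Record a baseline at 21 to 22 °C, then pilot 28 to 29 °C with about 16 flies per genotype. If they still die, try three to six hours of activation followed by recovery, or move to pulsed CsChrimson.

Be wary of last night's survivors too, because the monitors score a sick, immobile fly as asleep. Before calling anything sleep, check that the flies rouse to a tap and recover after cooling.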